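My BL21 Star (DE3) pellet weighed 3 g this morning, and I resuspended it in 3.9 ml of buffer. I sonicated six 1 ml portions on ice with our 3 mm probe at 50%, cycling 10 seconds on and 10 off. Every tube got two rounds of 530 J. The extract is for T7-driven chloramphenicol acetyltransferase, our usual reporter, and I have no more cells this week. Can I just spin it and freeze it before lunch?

Allow a little over an hour more. Two rounds add up to 1,060 J/ml, whereas one would have put you near the 540 J/ml optimum. The habit of freezing BL21 Star immediately holds at that optimum. After twice the energy it sacrifices yield, even with a T7 template, because a run-off incubation can recover activity you have lost.

Add DTT to 3 mM, then spin the tubes at 4°C and 12,000 × g for 10 minutes. Combine the supernatants and flash-freeze a small reference sample. Leave the rest at 37°C for 60 minutes, spin it the same way again, and flash-freeze the cleared liquid in aliquots.

There is too little evidence to promise how much you will regain. To find out, run three reactions from each version for 20 hours at 30°C and divide the soluble reporter yield of the incubated extract by that of the reference. A value above one indicates a gain.

With your next pellet, stop after one round and freeze directly after clarifying. That usually beats a rescued extract.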